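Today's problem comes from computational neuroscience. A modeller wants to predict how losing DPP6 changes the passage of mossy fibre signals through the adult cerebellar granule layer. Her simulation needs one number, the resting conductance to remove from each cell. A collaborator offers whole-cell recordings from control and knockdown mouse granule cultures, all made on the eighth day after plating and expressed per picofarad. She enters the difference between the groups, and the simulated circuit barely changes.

Before you conclude that the circuit tolerates losing DPP6, ask how old the cells behind that parameter were. On day 8, cultured granule neurons are electrically unfinished. Their resting properties and firing settle at around two weeks, and by then knockdown makes a far greater difference to conductance. She has probably removed too little, so her model will understate the rise in excitability.

You might object that the controls were equally young. That makes the comparison fair for day 8, but it cannot reveal an effect that appears later. Nor can she apply a correction factor, because the evidence is qualitative and the shortfall has no established size.

She needs new recordings from days 14–18 after plating. Her collaborator should first confirm vigorous repetitive firing in controls, without sodium channel blockers, and no remaining trend in resting potential or input resistance. A pilot near days 10, 14 and 18 can check that window. He should then alternate control and knockdown cells and calculate G = ΔI/ΔV near rest. That difference is the one to simulate, labelled as an estimate from mature cultures.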